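Read hastily, a strong signal from the biosensor Nb37 means strong activity of the signalling protein Gs. Yet the sensor also responds when the related Gq/11 proteins are activated, and their share is mistakenly booked to Gs. An indicator that reliably responds to its target need not respond to that target alone.

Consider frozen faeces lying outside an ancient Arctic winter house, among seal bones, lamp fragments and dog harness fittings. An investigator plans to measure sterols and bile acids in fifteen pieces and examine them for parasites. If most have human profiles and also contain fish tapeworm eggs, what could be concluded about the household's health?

The profile corresponds to the sensor, and the sled team to the unacknowledged contributor. At temperate settlements, scant evidence shows that human-like lipids can accompany abundant dog DNA, perhaps through shared food or scavenged faeces. Frozen deposits may behave likewise, in which case human infection would be exaggerated. The result establishes only that the parasite was present.

A pharmacologist can block the unwanted contributor with a drug, but an archaeologist must identify it. Since lipids cannot guarantee a human origin, shotgun sequence about 0.25 g from inside every piece, regardless of appearance. Compare dog and human reads, with blanks, sediment controls and checks for ancient damage. Remove dog-dominated pieces from the household's count as possibly canine, and label those lacking usable DNA "human-like lipid profile, producer unconfirmed."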